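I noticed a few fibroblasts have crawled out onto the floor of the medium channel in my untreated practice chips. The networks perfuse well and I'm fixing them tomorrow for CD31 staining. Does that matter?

No, that's normal. Fibroblasts readily migrate out of fibrin and spread on the channel floor, and with the networks perfusing well, a few there won't affect anything. They are CD31 negative, so they should appear only as extra nuclei in your counterstain.

Go ahead and fix tomorrow as planned. Keep the channels wet during exchanges, and use a small level difference across the gel so that fixative, antibodies and washes pass through the lumens. In later, longer cultures, the outgrowth only needs attention if it becomes a sheet that covers the vessel openings and slows perfusion.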